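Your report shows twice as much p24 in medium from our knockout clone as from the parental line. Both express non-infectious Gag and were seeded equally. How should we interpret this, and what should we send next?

The clone may release Gag more efficiently, but twofold could easily reflect higher expression, faster growth or ordinary clonal variation. Leakage from dying cells is also possible.

Please send clarified medium and matching cell lysates from three independent experiments, with a lysis buffer blank. Change the medium 24 hours before harvest, record volumes, final cell counts and viability, and freeze aliquots at −80 °C.

Compare release as total medium p24 divided by the total in medium plus cells. If that fraction is unchanged, expression or cell number explains the difference. If it rises, pellet some medium through 20% sucrose to confirm the excess is particulate, since the ELISA also counts soluble Gag and can read higher without any extra particles. Use a western if your uncleaved Gag reads poorly by ELISA.

Before crediting the gene, include a second clone or, ideally, a rescued line.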